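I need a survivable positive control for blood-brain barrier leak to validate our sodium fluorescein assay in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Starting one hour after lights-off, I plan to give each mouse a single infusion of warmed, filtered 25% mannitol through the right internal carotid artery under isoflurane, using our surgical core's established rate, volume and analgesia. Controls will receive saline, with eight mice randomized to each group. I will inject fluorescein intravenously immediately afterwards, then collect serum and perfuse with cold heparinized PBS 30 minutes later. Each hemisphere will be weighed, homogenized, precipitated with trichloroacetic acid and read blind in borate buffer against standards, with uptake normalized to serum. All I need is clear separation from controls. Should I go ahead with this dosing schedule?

The osmotic opening should be greatest in the first minutes after mannitol and then begin to close, so injecting fluorescein immediately puts the highest blood concentration against the leakiest barrier. Some resealing before the 30 minute harvest is no problem. If anything, it should help keep dye in the tissue during perfusion.

The leak will be patchy and mostly within the right carotid territory. A whole brain homogenate would dilute it with largely unaffected tissue, but I am reading the hemispheres separately and can compare right with right. Each hemisphere initially holds dye in both vessels and tissue. Perfusion removes most of the vascular share, and the saline group shows the background that remains.

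Not all the injected dye will reach the reader as bright fluorescein. Some is cleared, some becomes weakly fluorescent glucuronide, and some may go down with the precipitated protein. Extraction losses should be similar in both groups, and borate restores the fluorescence that acid suppresses. Mannitol could change plasma volume and renal clearance, which a single final serum value corrects only approximately. That would matter for a precise permeability estimate, but I expect it to be small beside a successful osmotic opening.

Working after lights-off could shift baseline permeability or efflux. However, both randomized groups share that window, and mannitol opens junctions by physically shrinking endothelial cells, which should work at any hour. Isoflurane and carotid cannulation could cause a little leak themselves, but the controls get both. Warming and filtering deal with the risk of crystals, while the core's established rate, volume and analgesia give me reasonable grounds to expect the mice to tolerate the infusion.

The degree of opening will vary between animals, but the expected effect is large, and eight per group should be enough when all I need is clear separation. I am fairly confident of getting it, and I will go ahead with the schedule as written.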